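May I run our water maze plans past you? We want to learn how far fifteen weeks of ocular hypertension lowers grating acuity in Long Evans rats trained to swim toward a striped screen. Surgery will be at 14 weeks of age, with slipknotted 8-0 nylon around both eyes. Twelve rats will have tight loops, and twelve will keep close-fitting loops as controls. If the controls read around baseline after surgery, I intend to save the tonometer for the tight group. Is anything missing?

Your controls need the tonometer too. Expect about half of eyes with close-fitting loops to develop sustained hypertension within three to five weeks, despite normal readings at surgery. They lose ganglion cells and acuity, so your maze would understate the effect of pressure.

Before surgery, habituate everyone to rebound tonometry on alternate days for a week and record baselines. Tie each control slipknot with three simple throws, loosely enough to see gaps above the conjunctiva. That reduces late hypertension without abolishing it.

Read pressure two minutes after tying, then weekly through week fifteen, awake and between 10 am and noon. Use the mean of two measurements when they agree within 2 mmHg, and the median of three when they don't.

Even loose shams lose some acuity, so report the deficit relative to sutured controls. Write down now that an eye passes only with at least 80% of readings below 20 mmHg. Since your rats swim with both eyes open, take control thresholds only from animals in which both eyes pass.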